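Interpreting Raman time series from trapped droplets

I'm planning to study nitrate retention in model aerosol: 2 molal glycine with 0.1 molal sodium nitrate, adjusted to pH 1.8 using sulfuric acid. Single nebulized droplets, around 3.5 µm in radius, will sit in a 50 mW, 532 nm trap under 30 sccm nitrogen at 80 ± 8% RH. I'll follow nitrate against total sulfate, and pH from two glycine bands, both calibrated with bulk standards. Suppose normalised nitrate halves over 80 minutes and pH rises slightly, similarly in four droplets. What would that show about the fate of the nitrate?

Let's imagine we report nitric acid evaporation and turn out to be wrong. What could our bulk calibrations have missed?

One candidate is spectral overlap. Nitrate and bisulfate both scatter near 1050 cm⁻¹, so converting bisulfate to sulfate could resemble nitrate loss, especially in droplets that concentrate severalfold at 80% RH. On the starting solution's scale, we need to imitate a loss of 0.05 molal nitrate. The glycine and sulfate buffer strongly, so a pH rise of a few hundredths converts only roughly 0.01 to 0.02 molal bisulfate, which also scatters more weakly. Faking the whole decline would take a rise of a few tenths. With a slight rise, this is a correction we can handle by fitting both sulfate species. Humidity fluctuations are also unlikely to produce the same sustained decline four times.

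Could the trap destroy nitrate? The focus is intense, but neither nitrate nor glycine absorbs appreciably at 532 nm. Heating should be small and multiphoton chemistry inefficient with a continuous beam, so neither is likely to consume half the nitrate.

Finally, can such a strong acid escape quickly enough at pH 1.8? Very little is undissociated, but the droplet is tiny and the nitrogen continually removes vapour. A few tenths molal nitrate at this acidity supports roughly a nanoatmosphere of nitric acid. Diffusion from a 3.5 µm radius droplet then gives a rough half-life of tens of minutes to an hour or two, allowing for uncertain activities. Each departing molecule also removes a proton, and losing 0.05 molal acid would raise the buffered pH by roughly 0.04.

We would therefore read this as nitrate leaving as gaseous nitric acid while sulfate stays behind. Both the timescale and the small pH rise fit, although the gas itself is inferred. The 80-minute half-life applies to this size and composition in clean flowing gas, and ambient nitric acid would slow or reverse the loss.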